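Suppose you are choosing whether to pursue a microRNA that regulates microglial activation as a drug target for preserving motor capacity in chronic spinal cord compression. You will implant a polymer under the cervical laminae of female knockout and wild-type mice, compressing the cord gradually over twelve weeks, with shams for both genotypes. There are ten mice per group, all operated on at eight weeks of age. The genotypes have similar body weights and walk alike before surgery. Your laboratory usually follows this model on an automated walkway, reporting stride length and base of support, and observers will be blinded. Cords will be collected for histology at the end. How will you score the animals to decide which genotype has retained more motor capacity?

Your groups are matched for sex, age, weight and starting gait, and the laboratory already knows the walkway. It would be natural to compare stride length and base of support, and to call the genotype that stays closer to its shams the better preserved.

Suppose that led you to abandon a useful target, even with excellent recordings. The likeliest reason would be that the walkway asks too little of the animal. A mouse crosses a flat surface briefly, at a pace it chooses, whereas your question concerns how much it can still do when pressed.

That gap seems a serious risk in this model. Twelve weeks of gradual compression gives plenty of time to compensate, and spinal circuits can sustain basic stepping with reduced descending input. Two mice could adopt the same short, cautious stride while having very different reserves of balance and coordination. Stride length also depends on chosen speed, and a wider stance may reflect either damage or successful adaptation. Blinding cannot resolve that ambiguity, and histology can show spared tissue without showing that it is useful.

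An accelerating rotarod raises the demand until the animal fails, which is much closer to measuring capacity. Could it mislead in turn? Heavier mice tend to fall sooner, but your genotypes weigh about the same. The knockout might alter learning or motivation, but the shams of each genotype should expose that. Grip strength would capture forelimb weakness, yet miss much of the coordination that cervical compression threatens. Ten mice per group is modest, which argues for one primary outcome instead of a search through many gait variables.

Before settling on it, ask what else your gene could change that would show up as bad walking. Microglia are central to pain after cord injury, so altering their activation could leave a mouse both stronger and more sensitive. Such an animal might shorten its stride and spread its feet to guard them. The walkway would then favour the wrong genotype, and uninjured shams would give no warning.

Nothing you know so far says whether sensitivity will differ, or in which direction. Without measuring it, though, you could not interpret a disagreement between rod and walkway. The rod also involves standing on possibly painful paws, while water supports the body and largely removes that load.

I would make endpoint swim speed, relative to each genotype's shams, your deciding score, with the accelerating rotarod as corroboration. Record von Frey withdrawals and tail flick latency whenever you record gait, and report pain as its own outcome, since it also matters for a drug target. If the faster swimmers walk worse and are more sensitive, credit them with better capacity and suspect guarding. Save rotarod training for the end, in case repeated exercise changes the disease. I am fairly confident in this scoring, whichever genotype it favours.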